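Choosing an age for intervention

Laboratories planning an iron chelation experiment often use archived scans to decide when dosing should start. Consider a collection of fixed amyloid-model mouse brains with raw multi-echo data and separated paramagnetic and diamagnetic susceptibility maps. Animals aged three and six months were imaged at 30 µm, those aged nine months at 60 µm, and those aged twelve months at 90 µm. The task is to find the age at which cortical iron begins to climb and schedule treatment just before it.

The age curve must be rebuilt at one voxel size before it can guide dosing. As voxels grow from 30 to 90 µm, DECOMPOSE-QSM assigns the same cortex more paramagnetic susceptibility (PCS) and less diamagnetic magnitude (|DCS|). Regional averaging does not remove this shift. Since voxel size here grows with age, the protocol alone could create an apparent onset.

Crop the finer scans in k-space to 90 µm, leaving the field of view unchanged. Rerun unwrapping, background removal, per-echo inversion and decomposition with kernels of constant physical size, because blurring existing maps misses the reconstruction bias. Mask vessels and artifacts, then plot cortical PCS, |DCS|, net susceptibility and |DCS|/(|DCS|+PCS) against age. Also reconstruct the young brains at 60 µm and plot their values across all three sizes, to see how much of the original climb resolution can explain.

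Choose the starting age from the matched curve, and confirm it with ferritin staining, as PCS is not specific to iron. Evidence for this bias is limited, so no standard correction factor exists.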